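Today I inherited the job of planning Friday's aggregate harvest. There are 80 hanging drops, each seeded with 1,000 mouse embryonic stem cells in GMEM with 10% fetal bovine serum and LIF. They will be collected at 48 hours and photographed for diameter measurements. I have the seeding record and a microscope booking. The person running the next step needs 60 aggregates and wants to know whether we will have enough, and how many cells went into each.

Can I treat the drop count as the aggregate count? That goes wrong in serum-free N2B27, where drops of roughly 800–1,000 mouse ES cells tend to form several unequal aggregates, and it takes a round-bottomed well to bring them together. Our record says serum and LIF, though. In that medium, the cells in a hanging drop normally gather into one aggregate, so the ordinary calculation applies.

I expect about 80 aggregates before collection, each formed from roughly 1,000 starting cells. I'll label that as the seeded number, since the cells will have divided by Friday. The delivered yield is 80 × the fraction recovered, so reaching 60 means recovering three quarters of them. That leaves room for 20 dried drops or pipetting losses.

I'll give the lids the usual glance, collect gently, and image promptly so that the pooled aggregates have little time to fuse. Our standard magnification and debris filter should do. I'll tell her that the batch should be sufficient, and send the actual count and diameters after harvest.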